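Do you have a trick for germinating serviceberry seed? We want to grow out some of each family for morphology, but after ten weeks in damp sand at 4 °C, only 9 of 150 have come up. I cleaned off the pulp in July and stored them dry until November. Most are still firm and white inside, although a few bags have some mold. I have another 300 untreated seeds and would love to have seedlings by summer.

Your best bet is more time in the cold. Firm, white seeds are probably alive but dormant, and serviceberry commonly needs three to four months of chilling, sometimes longer. Dried seed often benefits from a warm, moist spell first.

1. Rinse the current batch, discard soft seeds and return the rest to 4 °C in fresh, barely damp medium for another six to eight weeks. Mold usually reflects excess moisture or leftover pulp.
2. Start the other 300 now. Disinfect for ten minutes in household bleach diluted tenfold, rinse well and soak overnight.
3. Split each family. Give half four weeks at about 20 °C followed by 12–16 weeks cold, and chill the rest immediately. The warm-treated half may not sprout until midsummer, so your original batch is the best chance for early seedlings.
4. Check weekly and pot anything showing a root, since they often germinate in the fridge. Sow about 5 mm deep at 15–20 °C, because heat can renew dormancy.

If little has happened by week 16, test a few with tetrazolium to separate dormant from dead seed. For families you urgently need, peel the coats off some chilled seeds and put the embryos on damp filter paper at 20 °C in the light. It is fiddly, but viable embryos often start growing within two weeks.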